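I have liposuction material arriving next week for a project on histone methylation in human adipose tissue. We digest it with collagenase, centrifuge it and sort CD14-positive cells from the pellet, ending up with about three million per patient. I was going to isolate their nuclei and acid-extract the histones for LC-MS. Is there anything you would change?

Keep your usual workflow. Nuclear isolation can waste histones when the starting cells are buoyant, lipid-filled adipocytes, which are better disrupted directly in acid. Yours come from the pellet and are mainly macrophages and monocytes, so the bulk fat is already gone and removing cytoplasm is worthwhile.

Lyse them gently on ice with protease inhibitors, spin down the nuclei, and extract those in 0.2 M sulfuric acid for two hours at 4°C. Clear the debris, precipitate with trichloroacetic acid, and check a little on a gel before submission.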